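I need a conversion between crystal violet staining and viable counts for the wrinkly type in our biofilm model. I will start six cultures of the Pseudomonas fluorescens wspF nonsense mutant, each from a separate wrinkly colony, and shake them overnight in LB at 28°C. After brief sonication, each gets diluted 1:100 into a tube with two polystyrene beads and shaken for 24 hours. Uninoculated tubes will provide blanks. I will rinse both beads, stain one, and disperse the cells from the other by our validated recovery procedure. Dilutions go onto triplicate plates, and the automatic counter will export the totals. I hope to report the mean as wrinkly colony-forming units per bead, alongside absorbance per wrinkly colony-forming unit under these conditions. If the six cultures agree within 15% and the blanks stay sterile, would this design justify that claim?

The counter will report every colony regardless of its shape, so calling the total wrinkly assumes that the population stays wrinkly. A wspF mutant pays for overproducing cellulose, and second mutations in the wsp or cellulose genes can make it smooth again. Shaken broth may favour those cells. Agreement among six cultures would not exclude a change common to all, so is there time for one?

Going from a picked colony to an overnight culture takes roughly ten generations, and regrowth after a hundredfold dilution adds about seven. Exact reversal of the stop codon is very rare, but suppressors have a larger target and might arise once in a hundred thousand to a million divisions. Those figures make a large change sound unlikely, but they set no upper limit. I do not know how many variants the colony already holds, how much faster they grow, or how strongly transferring liquid favours cells that do not stick. Here I have to rely on what has been found in limited testing of this mutant, which is that around a third of colonies, give or take ten percentage points, can be smooth after one shaken overnight and 24 hours with beads. Their origin is not firmly established, and my fraction may differ, but rinsing evidently does not guarantee purity.

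If a third were smooth, I would overstate wrinkly units by half and understate absorbance per wrinkly unit by a third. All six cultures could share that error while the blanks stayed sterile, so the design as written would not justify the claim.

I will plate each sonicated inoculum as well as each bead harvest and count the two types by eye, with ancestral colonies of the same age for reference. I can then report total and wrinkly counts with the smooth fraction, attributing the staining to the mixture actually on the bead.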